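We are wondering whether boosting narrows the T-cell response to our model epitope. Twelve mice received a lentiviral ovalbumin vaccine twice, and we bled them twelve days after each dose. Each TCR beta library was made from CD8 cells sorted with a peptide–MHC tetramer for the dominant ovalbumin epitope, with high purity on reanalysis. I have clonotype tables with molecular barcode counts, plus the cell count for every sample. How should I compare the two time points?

A paired comparison of diversity will answer this. Attribution becomes a problem when libraries come from bulk blood, where responses to the vector preparation can lower diversity as much as the complete vaccine does. That design needs a sequenced empty-vector group. Your libraries come from tetramer-sorted cells, so their specificity is already established and you can proceed with the animals you have.

1. Apply the same quality filters to every library. Keep productive rearrangements, define a clonotype consistently by its V segment, J segment and CDR3, and use barcode counts to limit amplification bias.

2. Review cell and molecule counts, since a sample with few cells can reveal only a few clones. Downsample to a common molecule count, and flag pairs with very unequal cell yields.

3. Convert counts to frequencies p and calculate D = exp(−Σ p ln p), the effective number of clonotypes. Repeat the downsampling and average the estimates.

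4. Calculate log10(D_boost/D_prime) for each mouse. Negative values indicate narrowing, and −0.3 corresponds to about a halving.

5. Plot all twelve pairs and report the mean log ratio with its 95% confidence interval. Use a paired t-test on log diversity if the differences look reasonably normal, treating the mouse as the unit of replication. Check whether omitting flagged pairs changes the conclusion.

6. Track the leading clonotypes within each animal to see whether the same ones gain ground after boosting, and summarize V and J usage. Expect little sequence sharing between animals, because even inbred mice recruit largely individual repertoires.

If the interval lies below zero, report that the repertoire recognizing this epitope narrowed after the boost. If it spans zero, report the range of changes compatible with your data. Keep the conclusion to circulating CD8 cells recognizing this epitope, since those are the cells you sampled.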